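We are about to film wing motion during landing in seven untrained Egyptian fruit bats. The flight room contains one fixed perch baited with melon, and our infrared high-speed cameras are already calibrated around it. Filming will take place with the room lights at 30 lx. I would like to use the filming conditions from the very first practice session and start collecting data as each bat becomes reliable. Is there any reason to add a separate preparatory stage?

No, go ahead and train under your filming conditions. Matching practice to testing causes trouble when naive bats of this species must learn a perch's position in near darkness, around 1 lx or below. They probably need a good view to learn the layout, so those experiments call for lit training followed by dim retraining. Your room is at 30 lx, which is already about the level used for lit training. A second lighting stage would add nothing.

1. Confirm the light level with a meter, and put the cameras, cables and perch where they will be during filming. Mark their positions so that cleaning does not disturb your calibration.
2. Give the bats free flight in the room until they have found the melon. Place some out of reach in other spots, so that they cannot solve the task by odor alone.
3. Move on to individual trials. Vary the release position, and give three minutes of rest after a landing.
4. Record every trial as a direct landing, a landing after repeated approaches, or a miss. Both kinds of landing count toward qualification, and the distinction will help when you select clips for wing tracking.
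5. Consider a bat ready once it has achieved 80% success on two consecutive days. Individuals will differ, so let each advance at its own pace.
6. Start filming that bat at its next session, with the same lights, reward and handling.

Plot daily success for each animal as you go. If one lags, look at the ordinary explanations, such as appetite, wing condition, handling stress or poor grip on the perch. Lack of light is an unlikely cause in this room.

When you write up the work, report the illumination and describe the movements as those of practiced bats landing on a familiar perch with both vision and echolocation available.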